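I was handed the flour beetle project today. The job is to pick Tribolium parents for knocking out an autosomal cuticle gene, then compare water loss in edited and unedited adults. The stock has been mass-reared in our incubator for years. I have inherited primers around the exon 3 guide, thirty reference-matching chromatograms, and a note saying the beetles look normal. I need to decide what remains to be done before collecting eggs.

What do those chromatograms establish? Each shows that a beetle had at least one normal, amplifiable copy. If its other chromosome lacked a primer site through an old deletion, I would see exactly the same trace. Normal appearance would not exclude a recessive allele either. Two such parents could give me controls with no working gene, making the knockout effect look too small. I have no evidence that this stock carries a deletion, but nothing here tests for one.

I will start by isolating pupae of both sexes to get virgins. From each adult I will amplify exon 3, exon 4 and an unlinked control. I will also ask whether any earlier reactions were thrown away. Repeated target failure from good DNA goes in my records as a possible homozygote.

If I find one, I will tile amplicons along the gene, confirm the loss by sequencing cDNA between the surviving flanking exons, and keep affected beetles as a separate reference stock.

Could thirty successes be reassurance enough? Under random mating, homozygotes occur at q² and carriers at 2q(1−q). If q were 0.1, nearly a fifth of the beetles would be carriers, yet a sample of thirty would contain no homozygote about three times in four.

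So the essential job is showing two copies in each parent. I will use digital PCR for exon 3 against a single-copy autosomal reference, accepting ratios near 1 and rejecting those near 0.5. The assay needs validating here. If I obtain deletion homozygotes, I can check it by crossing candidates to them and genotyping eight offspring each. A carrier escapes with probability 0.5⁸, about 0.4%.

Cleared beetles will go into single pairs, and I will check offspring copy number and water loss before merging families. After editing, any apparent homozygote must have two copies and two parents carrying the edit, since an edit over a deletion would read identically.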